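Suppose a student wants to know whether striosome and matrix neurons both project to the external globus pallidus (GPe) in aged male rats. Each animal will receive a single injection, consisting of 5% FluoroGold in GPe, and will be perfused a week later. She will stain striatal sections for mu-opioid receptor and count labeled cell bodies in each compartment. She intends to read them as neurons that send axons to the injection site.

**1. When does striatal labeling from a GPe injection fail to mirror the striatum-to-GPe projection?**

It fails to do so when AAV1-Flpo is injected into male rat GPe at 7 × 10^12 vg/mL with a Flp-dependent reporter in striatum. Nearly all labeled cells then lie in matrix, where GPe boutons concentrate, probably because the virus crosses synapses forward. Labs differ in what they see, so users of that design must check their pattern against boutons and a conventional retrograde tracer.

**2. Does that concern apply to this student?**

It does not, because her only injection is FluoroGold. No virus or recombinase is involved, so neither forward viral spread nor selective viral uptake can shape her map. FluoroGold travels back along axons to their cell bodies, and her intended reading is correct.

**3. How should she analyze the sections?**

She should confirm injection placement as usual and count equal areas of striosome and neighboring matrix, since matrix occupies most of the striatum. She should then report the densities as an ordinary retrograde map.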